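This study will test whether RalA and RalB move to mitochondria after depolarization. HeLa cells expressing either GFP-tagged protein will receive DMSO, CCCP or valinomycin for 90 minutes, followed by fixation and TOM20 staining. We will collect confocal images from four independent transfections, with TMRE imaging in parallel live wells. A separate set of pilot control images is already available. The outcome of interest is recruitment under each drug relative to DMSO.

The customary first choice would be a Manders coefficient, but Ral tends to form puncta beside mitochondria after CCCP, which overlap can miss. Normalizing to a surrounding ring could even turn that gain into an apparent loss. Valinomycin tends to produce encircling signal, so we will inspect line profiles for each drug.

If any treatment gives offset peaks, all conditions will be scored for proximity. After median filtering, top-hat filtering and thresholding, each sliding window will receive min(m/p, p/m) × (m + p)/(2u), where m, p and u count mitochondrial, Ral and union pixels. Windows lacking either channel will be tallied and excluded. We will average the remainder and compare transfection means.

Window width will be locked beforehand at the power of two that best separates the pilot controls. Because support for this index is limited, we will vary thresholds and check puncta-to-mitochondria distances against random placement within the same region, which addresses perinuclear crowding.

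We will report no detectable relocalization only if overlap and proximity are both unchanged and TMRE confirms depolarization. Increases will not be interpreted as membrane insertion.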